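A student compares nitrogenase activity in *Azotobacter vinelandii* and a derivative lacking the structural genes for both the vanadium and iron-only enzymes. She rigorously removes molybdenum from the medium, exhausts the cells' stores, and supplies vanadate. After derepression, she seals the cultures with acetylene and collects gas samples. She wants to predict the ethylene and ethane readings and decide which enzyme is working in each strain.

**1. What prediction would most people try first, and why does it fail?**

They would predict almost no product from the mutant, because its remaining nitrogenase normally requires Mo. That can be ten to a hundred times too low. Vanadium cofactor biosynthesis genes remain, and the mutant accumulates NifDK, which may incorporate FeV-co. She should prepare for ethylene comparable to the parent's.

**2. Would ethane reveal which protein is active?**

It would not. Both strains can release ethane at roughly 0.6% of their ethylene, although one has no alternative nitrogenase. To investigate the proteins, she should confirm the deletions by PCR and probe for NifDK, VnfK and VnfG. She also needs ΔnifDK cultures, Mo-supplemented cultures and blanks without cells.

**3. How can she distinguish leftover Mo from cofactor substitution?**

She should quantify cellular Mo by ICP-MS and allow about 0.2 nmol ethylene/min per pmol. Activity far above that allowance argues against leftover Mo as the explanation. Substitution itself remains an inference from sparse evidence, so she would have to omit vanadium in a control and analyse purified NifDK.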